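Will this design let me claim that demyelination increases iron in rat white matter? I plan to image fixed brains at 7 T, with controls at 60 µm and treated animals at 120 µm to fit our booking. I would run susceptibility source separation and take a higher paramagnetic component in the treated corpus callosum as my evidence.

Not as planned, because treatment is confounded with voxel size. In fixed amyloid mouse cortex at 9.4 T, downsampling before DECOMPOSE-QSM increases the paramagnetic component and reduces diamagnetic magnitude in unchanged tissue. Treat that as a risk to check in rat white matter.

Crop a control's k-space to 120 and 180 µm at constant field of view, redo everything from unwrapping through decomposition, and look for those opposing changes in identical regions. For the experiment itself, give both groups one resolution and pipeline, and support any iron claim with an independent assay.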